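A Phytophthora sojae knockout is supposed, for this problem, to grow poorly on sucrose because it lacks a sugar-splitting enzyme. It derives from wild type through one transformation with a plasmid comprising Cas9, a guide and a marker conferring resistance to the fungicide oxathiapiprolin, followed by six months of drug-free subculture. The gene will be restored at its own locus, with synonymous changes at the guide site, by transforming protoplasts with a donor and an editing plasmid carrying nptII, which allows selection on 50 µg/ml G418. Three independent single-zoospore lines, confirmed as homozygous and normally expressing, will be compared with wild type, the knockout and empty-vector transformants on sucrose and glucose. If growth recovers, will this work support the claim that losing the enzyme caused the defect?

Your second transformation depends on the knockout still being sensitive to G418, so its history matters. Six months without drug does not guarantee that the first plasmid has gone, since integrated copies can persist. However, oxathiapiprolin targets an oxysterol-binding protein relative, whereas G418 targets the ribosome. The plasmid you describe carried no nptII, so even full retention should leave your new selection working.

Lingering Cas9 and guide could matter more, because even weak cutting has many nuclear divisions in which to disrupt a restored gene. Your synonymous changes should greatly reduce recognition, though perhaps not abolish it. They could also alter expression slightly. But you will confirm both genotype and expression, and either problem would tend to weaken rescue, so neither readily explains a recovery.

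Could growth return for some other reason? Protoplasting, selection and long subculture can all change growth, and the knockout may carry secondary mutations. Those mutations would pass into the restored lines, so recovery despite them argues that they did not cause the defect. A general effect of transformation should appear in the empty-vector lines, and a general gain in vigor should show on glucose. A chance suppressor would have to turn up in three independent restored lines while sparing the controls, which is very unlikely.

Mixed nuclei deserve a thought too. The hyphae share cytoplasm, and sugars released from sucrose diffuse, so a minority of repaired nuclei could feed a largely mutant colony. Zoospores normally carry one nucleus, though, so your single-zoospore isolation and homozygosity check deal with this. Even such cross-feeding would depend on the restored enzyme.

Yes, if the restored lines approach wild-type growth on sucrose while the knockout and empty-vector lines stay poor, and glucose shows no comparable difference, you will have strong support for the claim that losing the enzyme caused the defect. I am confident in that logic, and you should go ahead as planned.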